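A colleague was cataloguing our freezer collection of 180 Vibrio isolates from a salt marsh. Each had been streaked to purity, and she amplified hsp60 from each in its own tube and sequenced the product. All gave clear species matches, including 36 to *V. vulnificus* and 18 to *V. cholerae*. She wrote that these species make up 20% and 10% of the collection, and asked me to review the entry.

Each isolate was identified in a separate reaction, so these percentages come from counting isolates. A culture that amplifies strongly adds one to the tally, just as a culture that amplifies weakly does.

I would have hesitated if she had amplified mixed community DNA and counted reads. In that setting, *V. vulnificus* and *V. cholerae* tend to be overrepresented, and a fifth of the reads may mean only about a tenth of the cells. Both have hsp60 on each of their two chromosomes, which may contribute along with primer affinity. Such data call for calibration against mixtures of counted cells.

Here, the amount of PCR product never enters the calculation. Every isolate also received an identification, so none dropped out of the denominator through poor amplification. The ordinary arithmetic is right: divide the isolates of each species by the total, giving 36/180 = 20% and 18/180 = 10%. Her claim concerns the collection, which is exactly what she counted. I approved the entry as written.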